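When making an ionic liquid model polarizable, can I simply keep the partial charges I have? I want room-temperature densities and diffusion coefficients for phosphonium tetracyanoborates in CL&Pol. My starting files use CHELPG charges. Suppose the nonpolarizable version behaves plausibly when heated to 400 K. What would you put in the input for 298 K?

Charges that seem fine in a fixed-charge liquid can fail once polarization is added, and CHELPG tetracyanoborate is such a case. With phosphonium cations in CL&Pol at 298 K, you get a tendency toward anion aggregation and severalfold too little diffusion, however plausible the heated parent looks.

Use atomic dipole moment corrected Hirshfeld (ADCH) anion charges. For density and diffusion to agree with measurements, restrict the Lennard-Jones scaling too, as including like-ion pairs makes the ADCH liquid around tenfold too mobile. Enter the ADCH values and scale just the cation–anion well depths.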